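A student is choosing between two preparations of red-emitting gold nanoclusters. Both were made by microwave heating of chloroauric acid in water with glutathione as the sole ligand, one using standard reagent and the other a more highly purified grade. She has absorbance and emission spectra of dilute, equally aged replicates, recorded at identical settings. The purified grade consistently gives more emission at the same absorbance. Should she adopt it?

In dilute solution, absorbed light is proportional to absorbance A, so integrated emission follows I = k × A × QY. With solvent and settings shared, k cancels, giving QY₁/QY₂ = (I₁/I₂) × (A₂/A₁).

When albumin is the template, a cleaner grade can lower QY if it has been defatted, because bound fatty acids brighten the clusters. Restoring them is then worthwhile. Her ligand is glutathione, which has no fatty acid binding pockets to empty, so that concern does not apply. At equal absorbance, greater emission means greater yield. She should adopt the purified grade.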